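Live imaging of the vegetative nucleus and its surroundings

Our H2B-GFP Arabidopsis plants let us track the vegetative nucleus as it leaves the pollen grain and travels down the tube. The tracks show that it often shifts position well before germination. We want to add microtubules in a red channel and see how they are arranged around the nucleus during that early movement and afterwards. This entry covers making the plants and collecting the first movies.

Most people would start with red-tagged tubulin, since it works well in somatic cells. In Arabidopsis grains it mostly produces a uniform glow, hiding the arrays we want to see. Using a pollen isoform, its native promoter and the corresponding mutant does not cure this, and a stronger promoter is unlikely to. EB1a and EB1b fusions stay cytoplasmic, while EB1c enters the nucleus itself.

1. **Use the MAP4 microtubule-binding domain (MBD), which reveals filaments before and after germination.** Establish which species your clone comes from, because the pollen version has been called Arabidopsis-derived whereas standard MAP4 is mammalian.

2. **Assemble LAT52::mCherry-MBD in a binary vector and transform wild type.** Keep mCherry N-terminal. LAT52 supplies pollen expression.

3. **Pick a line of medium brightness and make it homozygous.** Too much MBD can bundle microtubules. Inspect hydrated grains as well as tubes, since success in tubes alone is insufficient.

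4. **Validate both stages against anti-β-tubulin immunofluorescence in untransformed pollen.** Findings differ among laboratories, so do not assume success. Expect approximate agreement, and drop any line with extra bundling.

5. **Check that germination, elongation rate and seed set are normal.** They should be at moderate expression, but tubes grow even without microtubules, so staining remains essential.

6. **Confirm filament identity with 1.5 μM oryzalin.** Microtubules should disappear in about 15 minutes.

7. **Cross in H2B-GFP.** Its green signal separates readily from mCherry.

8. **Begin acquisition on dry pollen in a humid dish, and only then add germination medium with 0.5% agarose.** This order captures the first minute or two, when the normally diffuse signal gives way to faint filaments around the nucleus and sperm cells.

9. **Continue through cage formation and tube emergence.** Microtubules enter tubes at a length of roughly 6.5 μm. Interpret unlabelled regions cautiously, because MBD may prefer certain microtubule populations.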